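How can excellent data be full of things that aren't there? Crystallographers look for bound molecules by asking where one crystal differs from the average of many. If the protein has floppy loops, those differ too, and even beautifully diffracting crystals yield a flood of false binding events.

Ecologists surveying pikas may accept any call, dropping or hay pile as proof that a plot is occupied. Each clue occasionally misleads, and those chances accumulate until many empty plots have residents on paper. Both methods give ordinary cases repeated opportunities to be mistaken for discoveries.

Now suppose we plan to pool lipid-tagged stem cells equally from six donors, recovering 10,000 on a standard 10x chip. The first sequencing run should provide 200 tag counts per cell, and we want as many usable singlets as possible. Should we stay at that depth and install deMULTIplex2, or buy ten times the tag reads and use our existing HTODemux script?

Think of a singlet as the empty plot, and its five wrong tags as five fallible clues. One false positive makes it a doublet, and we throw it away. You might expect more reads to help, and no analogy can settle that. As it happens, HTODemux and GMM-Demux can mislabel more singlets past an optimal depth. The evidence is narrow, and the explanation, that contamination starts looking like signal, is untested.

So take the first option, or use demux_tags. Roughly 100 counts usually suffice, though noisy libraries may need more. Before buying reads, calculate what loading predicts: 8% doublets, five-sixths of them visible through tags, or about 6.7%. Compare your calls with that in both directions, because a replacement caller can also miss doublets, and check that it hasn't left good cells unassigned.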